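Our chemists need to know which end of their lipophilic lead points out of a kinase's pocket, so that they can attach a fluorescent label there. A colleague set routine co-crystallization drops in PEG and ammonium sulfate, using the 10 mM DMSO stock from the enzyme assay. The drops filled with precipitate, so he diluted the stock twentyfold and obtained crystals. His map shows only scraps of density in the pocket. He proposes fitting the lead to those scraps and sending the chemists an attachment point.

This map cannot support a labeling decision. The diluted stock supplied only about 45 µM lead, less than the roughly 110 µM protein in a typical kinase drop, so many sites are probably empty. The original precipitate was the useful clue. A compound that dissolves in DMSO can still fall out in PEG and salt and stop crystals from forming.

He should restore the dose and change the vehicle. That means dissolving dry lead at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, with percentages by volume. Each drop of 1 µl protein and 1 µl reservoir then receives 0.2 µl.

Support for this mixture is slim, so he should set it beside full-strength DMSO stock. Protein-free drops will reveal whether the lead precipitates, and lead-free drops whether the kinase tolerates each solvent. The chemists should receive an attachment point only when an omit map shows the lead's orientation clearly.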